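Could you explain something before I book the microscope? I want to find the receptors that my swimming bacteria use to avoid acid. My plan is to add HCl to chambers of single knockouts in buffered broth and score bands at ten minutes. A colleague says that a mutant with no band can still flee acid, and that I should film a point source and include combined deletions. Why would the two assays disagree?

The likely reason is that a large dose overwhelms the buffer and acidifies the whole chamber before you score it. Bands might instead depend on slower adaptation, gradient shape or another signal read by the missing receptor. The disagreement itself is established: *Helicobacter pylori* without TlpB forms no band, yet escapes a point source within seconds. Early filming identifies the receptors needed for immediate escape under any of these explanations.

Combined deletions address a separate problem. Every single receptor knockout in that species flees, because the receptors are redundant. Allow for the same in your organism without assuming the same genes.

For your session, load a microinjection needle with 100 mM HCl and start at 30 hPa. Record at 30 frames per second, from 5 seconds before insertion to 30 seconds after. Count tracks in six-frame blocks relative to baseline, using three to five movies per strain. Book enough time for wild type, a nonchemotactic control, singles and doubles, and report as defective only those mutants that remain near the tip while wild type departs.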